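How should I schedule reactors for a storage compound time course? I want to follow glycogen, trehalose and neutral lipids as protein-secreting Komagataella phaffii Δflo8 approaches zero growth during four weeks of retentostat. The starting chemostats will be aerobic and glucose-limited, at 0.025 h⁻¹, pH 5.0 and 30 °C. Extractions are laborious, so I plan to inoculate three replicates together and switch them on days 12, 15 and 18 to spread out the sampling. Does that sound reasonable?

Spread out the inoculations instead, three days apart, and give each reactor about 12 days of chemostat. You get the same relief at the extraction bench.

As planned, your three cultures would not be replicates. In this strain, an 18-day chemostat leads to almost double the retentostat maintenance demand of a 12-day one, along with lower viability and less biomass per gram of glucose. You would be averaging storage pools from cells with very different glucose budgets. Where a 15-day hold would fall is not established, so do not count on it as a safe compromise.

It is natural to assume that cultures are interchangeable after five volume changes, which you will reach in a little over eight days. That figure only describes how thoroughly the medium has been exchanged.

Write down all three switch dates now, check steady state before each, and measure viability alongside the lipids and carbohydrates. If one reactor gets held up, report its time course separately, and build your mean curves from those that switched on schedule.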